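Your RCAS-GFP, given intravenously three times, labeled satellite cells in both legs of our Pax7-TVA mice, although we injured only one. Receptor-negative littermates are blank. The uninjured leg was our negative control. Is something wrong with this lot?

Nothing here suggests a bad lot. Intravenous virus reaches both legs, satellite cells in both carry TVA, and your blank receptor-negative littermates show that labeling depends on the receptor. The catch is that repeated intravenous RCAS can label satellite cells without any injury, so an uninjured leg isn't a true negative control.

My best bet is that the virus infected resting satellite cells. RCAS is often described as needing cell division, but this virus family can also integrate in nondividing cells, generally less efficiently, and three doses give it repeated chances. Labeling without injury doesn't happen in every setup, so check it as below. The injury may also have helped, because damage to one leg puts satellite cells in the other into an alert state from which they cycle more readily. A few also divide during normal upkeep, although that alone should give only sparse labeling.

Start with the sections you have. Stain for GFP and Pax7 with MyoD or Ki67, and compare the percentage of satellite cells labeled in each leg. Check the uninjured side for central nuclei and embryonic myosin, in case favoring the injured leg caused some damage. In undisturbed muscle, nearly all green single cells should be sublaminar, Pax7-positive and MyoD-negative, and a few green fibers from routine fusion are normal. That would be reassuring, though it only tells you the state at harvest.

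To settle it, give the same lot and schedule to three or four Pax7-TVA mice with no injury, alongside an injured group, with continuous EdU from just before the first dose until harvest. Green satellite cells without EdU point to infection without division, with the injured muscle serving as your EdU positive control. If labeling is much lower in uninjured animals than in the contralateral legs, the systemic injury response is contributing.

Meanwhile, keep using the lot, with virus-injected, receptor-negative littermates as your negative control. If you need labeling confined to one leg, try a single intramuscular dose of about 10 to 20 microliters and check the other side for spread. And if uninjured mice label well, you have a useful way to reach satellite cells without damaging the muscle.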